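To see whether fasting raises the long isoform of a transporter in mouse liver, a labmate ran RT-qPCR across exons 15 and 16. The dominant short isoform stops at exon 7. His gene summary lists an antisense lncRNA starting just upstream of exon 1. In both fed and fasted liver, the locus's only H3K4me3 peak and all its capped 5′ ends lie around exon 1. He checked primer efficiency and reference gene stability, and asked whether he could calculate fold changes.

He can. Distal primers mislead when an antisense promoter inside a gene also launches a sense RNA that splices into the host's later exons. The forward primer must then move upstream of that promoter. Here the lncRNA starts outside the gene body, and neither feeding state shows an internal start, so exons 15 and 16 are a suitable target.

He should calculate E^(mean fed Cq − sample Cq), where E is the amplification factor per cycle, divide by the same quantity for his reference gene, and compare the groups as planned.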